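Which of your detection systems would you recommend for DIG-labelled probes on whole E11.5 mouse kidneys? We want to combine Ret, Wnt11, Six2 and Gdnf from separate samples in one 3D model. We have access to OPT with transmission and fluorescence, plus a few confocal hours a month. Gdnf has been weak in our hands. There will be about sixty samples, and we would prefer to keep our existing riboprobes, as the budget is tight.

I would use alkaline phosphatase anti-DIG with NBT/BCIP, scanned by transmission OPT. It is cheap, keeps your riboprobes, and allows the long development Gdnf needs. BM Purple is a good ready-made alternative.

Start with 10 µg/ml proteinase K for about 10 minutes, hybridise at 65 to 70°C with 0.5 to 1 µg/ml probe, and use antibody at 1:2000 overnight at 4°C. Stop while the stain is still translucent, since dense precipitate reconstructs badly. Postfix, embed in 1% low-melting agarose, dehydrate in methanol and scan promptly after clearing in BABB, which can fade the stain.

For Gdnf, wash overnight after the antibody and develop for one to three days with fresh substrate, alongside a sense control. If it stays faint, add 10% polyvinyl alcohol to the developing buffer or pool nonoverlapping probes.

Collect autofluorescence from every sample for registration, and match kidneys by branching shape, because the T-bud changes within hours. Pilot two per gene first. If the bud is hard to outline, add a pan-cytokeratin counterstain. Dark Ret or Wnt11 stain can hide the tips you align on, so their signal may map into the mesenchyme and falsely overlap Six2. If lighter staining still hides the tips, try fluorescent tyramide with peroxidase anti-DIG for those two probes.

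Save the confocal hours for checking boundaries, particularly Six2 against Gdnf and bud against cap, since warped maps cannot reliably separate touching layers. Tyramide fluorescence works with your DIG probes and gives cellular detail, though it may not rescue a weak signal. If Gdnf still fails, buy HCR reagents for that gene alone.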